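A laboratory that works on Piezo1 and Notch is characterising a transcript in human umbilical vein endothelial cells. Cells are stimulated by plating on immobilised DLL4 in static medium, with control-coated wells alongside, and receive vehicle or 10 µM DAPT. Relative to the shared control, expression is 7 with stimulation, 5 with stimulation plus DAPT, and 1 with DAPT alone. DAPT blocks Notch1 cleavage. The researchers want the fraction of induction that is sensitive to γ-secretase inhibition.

A hasty calculation of 1 − 5/7 would count basal expression as part of the response. Each stimulated reading is a baseline plus an induced increment, so the increments must be isolated first.

With vehicle, the increment is 7 − 1 = 6. With DAPT, it is 5 − 1 = 4. If inhibition removes a fraction f while the stimulus stays constant, then 4 = 6(1 − f), giving f = 1/3.

The assumption of a constant stimulus can fail when Yoda1 activates Notch through Piezo1. DAPT can reduce that calcium entry by roughly 30%, so a modest loss then calls for calcium recordings and corroboration with GI254023X. Here, however, immobilised DLL4 engages Notch directly. There is no Yoda1-evoked entry to weaken, and the ordinary comparison applies without those additional controls.

Calculate f for each independent preparation and report its mean and uncertainty. About one third of the ligand-induced response is sensitive to γ-secretase inhibition, consistent with a Notch contribution. As usual, assigning it specifically to Notch1 would require a receptor-specific intervention such as knockdown.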